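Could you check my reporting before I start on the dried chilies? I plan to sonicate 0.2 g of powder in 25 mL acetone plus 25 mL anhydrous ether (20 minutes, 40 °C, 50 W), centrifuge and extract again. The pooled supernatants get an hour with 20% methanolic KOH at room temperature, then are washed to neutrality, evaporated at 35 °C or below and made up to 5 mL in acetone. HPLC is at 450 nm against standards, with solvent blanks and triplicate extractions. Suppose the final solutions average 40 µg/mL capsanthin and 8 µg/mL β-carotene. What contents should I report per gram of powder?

Extraction with saponification suits pigmented plant tissue, provided the solvent reaches the pigments and they survive the handling. Finely ground chili is a good fit, since its carotenoids dissolve readily in acetone and ether, and you use a large solvent excess twice. Much of its capsanthin is esterified with fatty acids, which your KOH step addresses by releasing the free pigment to match your standard.

Warming to 40 °C could in principle degrade carotenoids. However, losing even a tenth in two 20-minute extractions would require a half-life of roughly four hours, and in subdued light these pigments should last considerably longer. I would expect a few percent at most, which does not justify a correction. The more practical concern at that temperature is ether evaporation, so use a fume hood and suitable vessels. Losing solvent does not affect the calculation, because you make up to a fixed final volume.

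Incomplete saponification would leave some capsanthin uncounted, but an hour with strong methanolic KOH is a reasonable treatment, and substantial leftover esters would show as late peaks in your chromatograms.

The whole extract from 0.2 g ends up in 5 mL, so multiply each concentration by 25 mL/g. Report 1,000 µg/g (1.0 mg/g) capsanthin and 200 µg/g (0.20 mg/g) β-carotene, with the standard deviations from your triplicates. Describe the capsanthin as total capsanthin after saponification, and give both per gram of powder as weighed, unless you also measure moisture.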